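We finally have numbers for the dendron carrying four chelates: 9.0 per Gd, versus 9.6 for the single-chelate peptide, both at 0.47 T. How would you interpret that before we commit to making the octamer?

I'd read those as essentially the same relaxivity per Gd, and hold off on the octamer if you want that number to rise. A 6% difference is within typical concentration error. You have still gained per molecule, at 36 versus 9.6 mM⁻¹ s⁻¹.

The likeliest limit on the dendron is flexibility. Each chelate swings on its linker and barely benefits from the larger molecule's slower tumbling, so another generation would probably change little. Shorter, stiffer linkers are the remedy. Next comes slow water exchange, particularly with amide-coordinated chelates, which calls for a faster-exchanging chelate.

The 9.6 may also be inflated, because some peptide chelates self-associate and tumble more slowly when concentrated. Calculate r1 tube by tube for both compounds over about 0.02–2 mM Gd, subtracting a replicated blank. If it rises, compare them near expected tissue concentrations, where the dendron could lead per Gd.

Confirm that both values rest on Gd measured by ICP, and check loading by mass spectrometry, since empty chelates would lower a value based on weight. Then measure both compounds at 25 and 37 °C. If r1 falls on warming, motion is the main limit. If it stays flat or rises, suspect exchange. An NMRD profile with oxygen-17 measurements can settle an ambiguous result.

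The octamer is worthwhile if you need more Gd per binding site. Expect roughly 70 per molecule, at the cost of harder purification and possibly weaker binding or slower clearance. Before deciding, compare your existing compounds at the imaging field, ideally bound to the target, because gains from slow tumbling shrink at high field. If the tetramer gives enough contrast there, stay with it.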